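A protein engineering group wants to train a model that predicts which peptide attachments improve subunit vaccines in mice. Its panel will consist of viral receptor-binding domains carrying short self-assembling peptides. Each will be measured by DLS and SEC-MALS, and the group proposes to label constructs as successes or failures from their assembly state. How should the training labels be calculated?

Labels taken from size could mark effective immunogens as failures and teach the model to avoid them.

Consider how the numbers arise. DLS measures diffusion in buffer, and SEC-MALS measures mass after dilution through a column. Converting either to a failure label requires that apparent monomers give no immune gain. That premise is false: in mice, a β-annulus fusion of one receptor-binding domain appears mainly monomeric and substantially outperforms its unfused counterpart. For other pairings, the gain has to be measured.

Therefore, define it from immunization:

Gain = geometric mean titer with fusion ÷ geometric mean titer with unfused antigen.

Calculate this for binding and neutralization after prime and boost, with about six mice per group. Match boundaries, tags, purification, endotoxin, dose and adjuvant. Inject affinity-purified material without selecting monomer, since trace aggregates are one possible source of activity. This rule uses more mice, and its efficiency relative to others is unmeasured.

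Label success when a clear gain repeats with another batch, and failure when an informative comparison excludes a useful gain. Adjust and repeat inconclusive comparisons, and leave untested monomers unlabeled until they have been through mice.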